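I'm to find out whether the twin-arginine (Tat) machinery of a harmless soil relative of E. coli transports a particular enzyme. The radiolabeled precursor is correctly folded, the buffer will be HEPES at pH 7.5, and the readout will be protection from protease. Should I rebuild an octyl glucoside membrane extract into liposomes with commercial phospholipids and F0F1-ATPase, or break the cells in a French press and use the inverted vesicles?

Anyone would ask whether Tat might reject a misfolded substrate, but mine is folded. What bothers me is that the first route takes an assembly apart and trusts everything important to come back. Molecules often engage each other with help from neighbours, and without those neighbours real partners can look like strangers. Clean trimers of the synaptic scaffold gephyrin, for instance, form no lasting complex with its partner collybistin in buffer, yet do when given brain lipids.

In E. coli, the neighbour that gets left behind is the glycolipid MPIase. Octyl glucoside itself is tolerated, but even extracts of active membranes give essentially no transport until MPIase is restored. I can only suspect this in my organism, but I could wrongly reject a real substrate.

So I'll use the inverted vesicles. If I later need proteoliposomes, I'll fuse in liposomes carrying MPIase and diacylglycerol, to about 5% each of final phospholipid, and compare them with a diacylglycerol-only fusion. If the requirement carries over, only the former should transport. I'll count protected precursor as well as mature protein, since the signal peptide may stay on.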